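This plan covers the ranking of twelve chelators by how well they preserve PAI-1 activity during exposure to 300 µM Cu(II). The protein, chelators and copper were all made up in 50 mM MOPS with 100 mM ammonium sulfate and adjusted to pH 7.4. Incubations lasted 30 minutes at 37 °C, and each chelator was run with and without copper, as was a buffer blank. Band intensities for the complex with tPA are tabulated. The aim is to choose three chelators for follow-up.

We will rank the chelators directly from these data. Apparent protection would be suspect if storage buffer or additives had pushed ammonium sulfate towards 250 mM, which itself suppresses copper inactivation. Every component here contains 100 mM, so every reaction does too, and no exchange or correction is needed. For each chelator, we will divide the background-subtracted complex intensity with copper by its copper-free partner. The three whose fractions most exceed the buffer blank's will go forward, provided their copper-free lanes show normal activity.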